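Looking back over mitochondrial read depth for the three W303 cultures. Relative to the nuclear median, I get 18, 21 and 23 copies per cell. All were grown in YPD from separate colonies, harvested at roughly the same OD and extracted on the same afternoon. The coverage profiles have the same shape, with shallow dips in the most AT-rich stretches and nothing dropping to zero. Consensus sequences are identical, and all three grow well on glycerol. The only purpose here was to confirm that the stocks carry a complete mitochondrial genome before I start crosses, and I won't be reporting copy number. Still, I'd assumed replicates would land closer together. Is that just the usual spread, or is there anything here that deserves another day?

That's the usual spread, and nothing here deserves another day. Your three values are all within about 15% of their mean, and roughly 20 copies per cell is reasonable for yeast grown in YPD. Small differences in growth state, extraction and library preparation easily produce that much variation, even in cultures handled side by side. The shallow dips are expected too, because very AT-rich DNA tends to be underrepresented in sequencing libraries.

Unbroken coverage, identical consensus sequences and good growth on glycerol show that all three stocks carry a complete, functional mitochondrial genome. Go ahead and set up the crosses with any of them.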